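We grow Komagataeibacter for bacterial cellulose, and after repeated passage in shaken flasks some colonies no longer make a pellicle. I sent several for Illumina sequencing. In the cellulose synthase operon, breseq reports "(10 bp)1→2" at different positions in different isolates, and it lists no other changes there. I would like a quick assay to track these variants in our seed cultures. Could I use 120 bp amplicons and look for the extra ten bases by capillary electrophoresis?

Establish the size of these alleles before designing the assay. Komagataeibacter often carries active insertion sequences, and breseq may describe an element's arrival solely by the target bases it duplicated. Your ten-base gains could be about a hundred times larger. A short PCR program would then miss the mutants and make a mixed culture look clean.

1. Compare the repeat length with the target duplications of your strain's elements. Treat a match, or a size recurring at separate sites, as a probable insertion. Length is only a clue, and real tandem duplications do occur.
2. Open the alignments. Clipped ends and mates entering opposite ends of an element support insertion, while reads spanning two touching copies and both unique flanks support your original interpretation.
3. Amplify each site from pure isolates and the producing parent, using unique flanking primers and extension sufficient for about 5 kb. Expect an element to add roughly 0.5–2 kb, occasionally more than 3 kb.
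4. Sanger-sequence both ends of enlarged products.

Track confirmed insertions with flank-to-element primers, and keep capillary sizing for verified tandem duplications.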